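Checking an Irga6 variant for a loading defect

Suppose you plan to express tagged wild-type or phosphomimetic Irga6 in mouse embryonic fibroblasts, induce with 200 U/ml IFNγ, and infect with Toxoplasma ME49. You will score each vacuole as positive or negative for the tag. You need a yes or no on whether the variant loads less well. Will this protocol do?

Yes. Strong induction is a problem when you are looking for the Irga6 reduction caused by transgenic ROP18 in CTG-infected fibroblasts, which appears only below about 3 U/ml. Here you are testing phosphomimetic Irga6 itself, and it reaches fewer ME49 vacuoles than the wild-type protein even at 200 U/ml. A count will understate the defect, since the remaining positive vacuoles are also dimmer, but you are asking only whether a defect exists. Keep your usual dose, score both proteins by the same rule, and compare their positive fractions.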